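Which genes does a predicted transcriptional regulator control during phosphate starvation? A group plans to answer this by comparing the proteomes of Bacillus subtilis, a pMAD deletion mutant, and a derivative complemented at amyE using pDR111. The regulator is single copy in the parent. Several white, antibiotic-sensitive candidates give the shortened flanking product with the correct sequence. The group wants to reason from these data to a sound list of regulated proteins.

Before preparing any protein, show that the regulator gene is missing from the whole genome by PCR with two primers inside the deleted sequence. The need follows from how the strains arise.

The plasmid integrates through one homology arm and, in the desired clones, excises through the other. Along the way, some clones can acquire the target at a second location. Let N be the number of copies at the native site and E the number elsewhere. The total is T = N + E, and the protein comparison assumes T = 0.

The junction establishes N = 0. Color and sensitivity concern vector markers and measure neither term. The single-copy parent establishes E = 0 only before construction. Thus T remains unknown. If a displaced copy were expressed, fold changes could shrink and real targets could drop off the list. Internal primers amplify their segment wherever it lies, so they test whether T exceeds zero.

This leads to the following procedure.

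1. Colony-purify several independent candidates and regard their stocks as provisional.
2. Verify the native deletion with primers beyond both arms, and verify plasmid loss by backbone PCR.
3. Run the internal PCR, keeping both primers off the arms, retained coding ends and regions shared with paralogous regulators.
4. Interpret a missing band as absence only when parental DNA amplifies, the no-template control is empty, and the same candidate DNA yields an unrelated product.
5. Restreak positive candidates and test new DNA, because mixed cultures and contamination also produce bands. Reject those that amplify again.
6. Complement a passing clone, then check insert size, backbone absence and the adjacent ldh locus, where pDR111 integration can delete about 250 base pairs. Reconfirm the native deletion with flanking primers, since the added gene now makes internal PCR positive.
7. Compare the proteomes, looking for changes that complementation reverses.

The possibility that E exceeds zero rests on a brief observation in B. subtilis, with frequency, mechanism and expression unestablished. A negative PCR rules out only the amplified segment. It can be skipped if sufficiently deep genome sequencing already shows no reads from the deleted region.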